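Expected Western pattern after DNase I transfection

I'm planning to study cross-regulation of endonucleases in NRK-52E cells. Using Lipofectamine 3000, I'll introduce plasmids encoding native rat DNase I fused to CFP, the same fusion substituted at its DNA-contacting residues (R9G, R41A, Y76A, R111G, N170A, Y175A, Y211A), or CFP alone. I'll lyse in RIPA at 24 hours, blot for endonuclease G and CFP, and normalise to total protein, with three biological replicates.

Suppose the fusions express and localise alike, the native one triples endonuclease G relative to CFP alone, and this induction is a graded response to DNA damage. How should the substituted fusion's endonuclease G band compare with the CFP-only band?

DNase I cuts by gripping the minor groove and the phosphate backbone on either side, distorting the DNA so that one phosphodiester bond sits correctly against the catalytic histidines and metal ion. Arg41 and Tyr76 reach into the groove, and the other residues you are changing help hold and position the backbone. Replacing all seven with glycine or alanine removes three positive charges and much of the hydrogen bonding and stacking on which productive binding depends.

The catalytic histidines remain, so could the substituted fusion still cut enough to induce endonuclease G? It would need to retain a substantial fraction of native activity. Losing one important contact typically costs an enzyme severalfold or more, and such losses roughly multiply, so seven together should lower activity by orders of magnitude. Because the fusions express and localise alike, there is no excess of mutant protein near the DNA to compensate.

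A trace of cutting might matter if it tripped an all-or-none switch, but your response is graded. As a rough proportional estimate, if native activity takes the band from 1 to 3, then 1% residual activity gives 1.02, and even a generous 5% gives 1.1. A Western with three replicates would not distinguish either from 1. Any background induction from Lipofectamine, plasmid DNA or CFP expression is shared with the CFP-only wells.

The substituted fusion's endonuclease G band should therefore look essentially the same as the CFP-only band after normalisation to total protein, at about one third the intensity seen with native DNase I.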